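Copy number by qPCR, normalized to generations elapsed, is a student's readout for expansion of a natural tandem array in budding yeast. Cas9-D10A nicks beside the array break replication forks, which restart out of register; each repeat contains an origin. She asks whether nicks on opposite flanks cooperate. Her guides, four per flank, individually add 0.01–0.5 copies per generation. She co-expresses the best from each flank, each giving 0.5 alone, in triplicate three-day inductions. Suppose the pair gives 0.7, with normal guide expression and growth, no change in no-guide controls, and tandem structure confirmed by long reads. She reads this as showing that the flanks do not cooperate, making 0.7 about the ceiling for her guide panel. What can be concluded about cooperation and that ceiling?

Two guides that each add 0.5 copies per generation would give 1.0 if their effects simply summed. The observed 0.7 falls short of that, provided the triplicate uncertainty is well below 0.3. Normal expression and growth argue against guide shortage and gross toxicity, while the controls and long reads support real, nick-dependent tandem expansion. The measurement can therefore be accepted for this pair.

Extending it to the flanks in general requires that this pair represent the other fifteen. Calling it a ceiling further requires that guides rank in combination as they rank alone. Neither has been tested, so both depend on the mechanism.

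Because each repeat contains an origin, forks can travel outward to both flanks in the same S phase. A fork that breaks at one nick adds copies only if its broken end finds a usable template, invades out of register and completes synthesis. A nick on the other flank can break that same template or the other end of the same chromatid. Two efficient guides are especially likely to cause such coincident breaks, so each may spoil some of the other's productive events. Repair without gain, or with contraction, could leave growth normal and the array tandem, and qPCR would report only the lower net increase.

A weaker partner might behave differently. A low solo score could reflect infrequent nicking, but it could also reflect which strand is nicked and what kind of broken end results. Such a guide might interfere less, or alter fork traffic and repair in a way that helps the strong guide while doing little alone. These are possibilities, but they show that the best single guides need not make the best pair. Even without synergy, a 0.5 guide and a 0.3 guide that merely added would beat 0.7.

The result thus shows that this particular pair is less than additive, through saturation or interference. It neither excludes cooperation between flanks nor sets a ceiling, and 0.7 is only the best rate seen so far. She should measure all sixteen cross-flank pairs, including the weak guides, alongside their singles at matched starting copy number, and compare each pair with the sum of its members.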